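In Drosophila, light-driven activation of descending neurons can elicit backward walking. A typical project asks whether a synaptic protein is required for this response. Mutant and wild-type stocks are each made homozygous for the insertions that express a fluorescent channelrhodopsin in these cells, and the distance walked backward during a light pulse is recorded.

Check transgene dose before comparing distances. In C. elegans, the channelrhodopsin insertion wzIs30 disrupts HSN neuron development in some homozygotes, whereas heterozygotes develop normally. Matched controls cannot cancel such damage if a mutant is more susceptible.

Your fly insertions may be harmless, so test them. Within each background, mate insertion-homozygous males to otherwise identical females lacking the insertions. Compare heterozygous daughters with homozygous females for neuronal morphology and baseline walking. If two copies cause defects, assay heterozygotes, confirming that they respond to light. Inspect the neurons in every genotype before attributing shorter walks to signaling.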